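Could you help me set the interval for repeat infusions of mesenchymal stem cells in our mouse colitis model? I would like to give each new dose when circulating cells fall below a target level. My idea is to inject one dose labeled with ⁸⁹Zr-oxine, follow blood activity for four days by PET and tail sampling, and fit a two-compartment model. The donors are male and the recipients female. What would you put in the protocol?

Build the model on mice treated with deferoxamine. Zirconium that has escaped the cells circulates too, making total blood signal about six times too high, and a fit to that curve could leave you waiting too long between infusions. Deferoxamine brings the total roughly into line with donor DNA counts.

Start by culturing labeled cells for four days with and without the drug, because the effects of such long exposure are not established. Measure viability and radioactivity in cells and medium. If the cells suffer or lose more label, try a lower exposure.

In the main group, give 50 mg/kg into muscle 30 minutes ahead of the infusion, then three doses a day through the final sample. Run an unchelated group in parallel. Expect little benefit during the first four hours.

Measure donor cells in blood by Y-chromosome qPCR, and calculate percent injected dose per gram as 100 × cells per gram ÷ cells injected. Compare areas under the curves, as even badly inflated curves can correlate well. If the chelated area roughly matches qPCR, set your interval from that curve. Otherwise, set it from the qPCR curve.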